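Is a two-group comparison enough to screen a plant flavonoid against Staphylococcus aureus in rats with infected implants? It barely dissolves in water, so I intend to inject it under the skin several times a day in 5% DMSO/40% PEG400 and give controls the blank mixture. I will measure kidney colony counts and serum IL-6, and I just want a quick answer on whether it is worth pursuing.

A quick negative could wrongly condemn your flavonoid. That much PEG400 inhibits Pseudomonas aeruginosa, and the mixture can lower organ counts and inflammation far from the injection. Blank-injected controls cannot reveal a benefit the solvent has already masked.

Choose for inactivity first, starting with 10–20% w/v aqueous 2-hydroxypropyl-β-cyclodextrin. Staphylococci may respond differently, so check growth curves, then compare the vehicle with equal-volume saline in infected rats on your schedule. Use it only if counts and IL-6 shift little relative to the expected benefit, and retain both controls.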